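An enzymologist would assume that extra iron simply helps an iron-dependent enzyme. If its product contains an oxygen–oxygen bond within a ring, however, free iron can convert it into an isomer, probably by splitting that bond. The mass is unchanged, and the enzyme gets the wrong job description.

In PCR, two splice variants of very different lengths can exchange strands, forming looped hybrids that look like additional variants on a gel. No bonds are rearranged here, but in both cases the procedure creates a convincing impostor.

**Exercise.**

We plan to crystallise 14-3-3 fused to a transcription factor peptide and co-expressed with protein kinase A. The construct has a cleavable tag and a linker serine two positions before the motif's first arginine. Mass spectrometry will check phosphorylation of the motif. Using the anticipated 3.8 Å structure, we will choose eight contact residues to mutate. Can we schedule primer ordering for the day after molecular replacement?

**Solution.** The schedule treats the product of a reactive step as known before it has been identified. Such steps can act on unplanned partners, and later work inherits the mistaken identity. The kinase matches the iron or the reannealing step, and phosphorylated linker matches the isomer or hybrid. Our mutations could target contacts that don't exist. Unlike the isomer, this impostor can share a molecule with the intended product, so finding the motif phosphorylated won't show that it is bound.

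Delay the order. The kinase can apparently phosphorylate a linker serine with downstream arginines, which 14-3-3 can bind in reverse, although the frequency is unknown. First calculate peptide-free maps. In every groove, trace the chain from the connected domain's conserved C-terminal tryptophan and count residues to the phosphate. Refine feasible candidates identically in both directions. Order primers once one assignment is supported. Otherwise, allow time to repeat the structure with a linker free of serine and threonine.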